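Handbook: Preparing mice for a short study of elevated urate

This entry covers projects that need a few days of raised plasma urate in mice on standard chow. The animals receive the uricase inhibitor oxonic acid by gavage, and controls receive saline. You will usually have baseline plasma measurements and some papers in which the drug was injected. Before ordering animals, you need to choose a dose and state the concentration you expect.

Scaling up from injected doses is customary, but can predict a rise that never appears. In ICR mice, 1.5 g/kg orally twice daily for one to three days can leave urate near saline levels four hours after dosing.

1. Consider adding 1.5 g/kg inosine per dose to supply precursor, expecting only about 120 µM.
2. Alternatively, try potassium oxonate alone, 250 mg/kg orally daily for seven days, which can raise urate in Kunming mice. Check for accompanying kidney injury.
3. Pilot against saline at one, two, four and eight hours, because laboratories' results differ.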